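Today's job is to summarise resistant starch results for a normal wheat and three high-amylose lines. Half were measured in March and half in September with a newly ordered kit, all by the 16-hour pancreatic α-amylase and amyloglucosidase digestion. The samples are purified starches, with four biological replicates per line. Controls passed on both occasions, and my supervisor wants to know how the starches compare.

Does the new kit matter? With wheat wholemeal it could, since another α-amylase lot can double readings without disturbing the controls, and can move flours unequally enough to alter side-by-side ratios. But that appears to require the flour matrix, and these samples are purified starch, which seems unaffected on the limited evidence available.

I'll go ahead normally, noting the lots, checking replicate agreement and comparing dry-weight means with confidence intervals. I see no reason to reassay. I'll label the results as values for starch, since they don't describe the flours.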